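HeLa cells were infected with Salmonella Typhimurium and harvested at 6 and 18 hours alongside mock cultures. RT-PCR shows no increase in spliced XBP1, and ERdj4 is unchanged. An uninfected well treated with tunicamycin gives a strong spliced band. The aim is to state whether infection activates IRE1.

Work back from what makes the band. IRE1 cuts XBP1 mRNA and the ligase RTCB rejoins it, so the product requires both enzymes. Salmonella infection can deplete RTCB, while phosphorylated IRE1 signals through TRAF2 to JNK without cutting anything. A missing band therefore fits either a resting or an active sensor. ERdj4 inherits this ambiguity, and the tunicamycin well tests only uninfected cells. So far, IRE1 status is undetermined.

It follows that you must measure upstream of ligation. Lyse with phosphatase inhibitors at 1, 4, 8 and 24 hours, since phosphorylation can peak early. Blot phospho-Ser724 and total IRE1, then calculate:

R = (phospho/total, infected) ÷ (phospho/total, time-matched mock).

Measure RTCB, splicing and phospho/total JNK alongside. Use independent IRE1 siRNAs to verify the band and test whether JNK activation requires IRE1. If R exceeds 1 beyond replicate variation, score IRE1 as active and report splicing separately.

Laboratories report mixed results, and RTCB loss remains an unproven explanation, so check splicing capacity by giving your infected cells tunicamycin.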